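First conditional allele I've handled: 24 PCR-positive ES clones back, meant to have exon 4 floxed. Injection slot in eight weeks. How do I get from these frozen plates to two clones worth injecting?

Expand the clones, confirm the allele by Southern blot and copy number, and choose among the survivors by chromosome count. Expect losses, particularly because recombination can bring in the selection cassette while leaving the distant loxP site behind.

- In week 1, use the replica DNA to check both junctions, with one primer outside each homology arm, and run a PCR across the distant loxP site. Sequence both loxP sites and exon 4.
- In weeks 1 to 3, thaw the best eight to twelve into 48- or 24-well plates, using the parental line's usual medium and feeders. If the whole plate must thaw, rescue every positive. Feed daily, split every two to three days, and freeze four or five early vials each. Grow a separate well without feeders for DNA.
- In weeks 3 to 5, blot about 10 µg of digested DNA per lane alongside parental DNA. External 5′ and 3′ probes should give wild-type and targeted bands of similar intensity, and a neo probe should give one band. A weak targeted band suggests a mixed clone, or a duplication that kept a normal copy beside the floxed one. Fragment sizes can look correct either way, so confirm by qPCR across a loxP insertion point that the wild-type sequence has dropped from two copies to one. If Southerns aren't available, combine that assay with long-range PCR, sequencing and copy-number qPCR for neo.
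- In weeks 4 to 6, count 20 to 30 metaphase spreads per clone, looking for at least 70 to 80% with 40 chromosomes. Test for mycoplasma, and transfect a spare culture with Cre to confirm that exon 4 is excised.
- In week 7, pick two independent clones and a reserve, favouring good counts, low passage and compact, undifferentiated colonies. Thaw them on the facility's schedule.

Test your probes on parental DNA now, since a poor probe is the likeliest delay, and ask the facility which pathogen tests it requires. Repeat the loxP PCR on the expanded stocks to catch plate mix-ups. If only one clone passes, inject it while you work up the remaining positives. An FRT-flanked cassette can be removed later by breeding to Flp mice.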